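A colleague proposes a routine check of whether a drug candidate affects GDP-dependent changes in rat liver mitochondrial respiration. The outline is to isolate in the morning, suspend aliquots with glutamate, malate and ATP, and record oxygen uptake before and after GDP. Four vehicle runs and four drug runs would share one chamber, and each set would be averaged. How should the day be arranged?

I would add one check before committing to those averages. In fresh wild-type baker's yeast mitochondria given succinate and ATP, 1 mM GDP roughly doubles respiration in the first trace but lifts it only about a quarter subsequently. Counting that trace among the controls can make an inactive drug look inhibitory, and no ordering cancels this within a preparation, because just one condition can lead. With a different species and substrates, this is a risk to test for.

Start a fresh preparation with three identical, drug-free GDP traces, about 20 minutes apart, in a clean chamber free of inhibitors. Note how long after isolation each begins.

If all three match, proceed with interleaved drug and vehicle runs and pool them as proposed.

If the response drops, report the first trace on its own and continue with vehicle until two consecutive responses agree. Then alternate drug and vehicle, finish with vehicle to show that the level held, and calculate the drug's effect from that stable stretch.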